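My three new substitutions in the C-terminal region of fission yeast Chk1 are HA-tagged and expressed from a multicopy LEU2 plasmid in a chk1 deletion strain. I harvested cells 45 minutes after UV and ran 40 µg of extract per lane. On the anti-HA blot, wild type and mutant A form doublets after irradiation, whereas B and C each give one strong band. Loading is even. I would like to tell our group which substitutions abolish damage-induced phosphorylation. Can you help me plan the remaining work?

Announcing that B and C abolish phosphorylation could turn a partial defect into a complete one. Less of the Chk1 pool shifts with a multicopy plasmid than with an integrated gene, and a further drop can erase the doublet while phosphorylation continues. Your wild-type doublet cannot rule that out. Mutant A is positive, but B and C need immunoprecipitation followed by a phospho-specific blot.

1. Set up B, C, wild type, S345A and empty vector, each with and without UV. Deliver 100 J/m² on filters and return the cells to medium. Keep your 45-minute recovery if it gives a strong wild-type response.
2. Break the cells with beads in cold buffer containing 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF, 2 mM DTT, orthovanadate and protease inhibitors. Remove debris with a low-speed spin.
3. Use 10 mg of protein per sample, which will mean growing larger cultures. Rotate it in 500 µL with mouse anti-HA for an hour at 4°C, having titrated the antibody by Chk1 depletion. Add 50 µL of protein A beads for a second hour.
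4. Give the beads three washes in lysis buffer, then boil them for five minutes in 120 µL of 2× Laemmli buffer.
5. Run two 55 µL aliquots on 8% gels. Probe one blot for fission yeast Chk1 phospho-S345, and measure recovery on the other with rabbit anti-HA.

Call B or C positive if UV reproducibly induces even a weak phospho-band. Say "no detectable S345 phosphorylation" only if that band is missing despite recovery comparable to wild type, a wild-type response and blank negative controls. A poorly recovered mutant stays undecided, and other sites are not assessed.

This assay's false-negative rate is unknown, so compare the calls with UV survival. Good survival in a negative mutant is a reason to revisit sensitivity, although it cannot prove phosphorylation.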